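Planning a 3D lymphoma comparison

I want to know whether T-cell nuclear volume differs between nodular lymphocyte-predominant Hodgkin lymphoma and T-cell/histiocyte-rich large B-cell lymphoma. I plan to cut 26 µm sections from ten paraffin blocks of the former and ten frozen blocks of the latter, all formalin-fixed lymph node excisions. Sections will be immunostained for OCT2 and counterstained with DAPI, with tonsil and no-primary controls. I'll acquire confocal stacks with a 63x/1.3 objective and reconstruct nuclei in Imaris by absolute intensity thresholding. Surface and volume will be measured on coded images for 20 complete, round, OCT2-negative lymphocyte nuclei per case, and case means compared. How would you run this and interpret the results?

Although all specimens are formalin-fixed, diagnosis coincides exactly with subsequent processing. Paraffin embedding involves dehydration, clearing and heating, which frozen tissue escapes. Roughly 10 to 20% linear shrinkage is plausible, equivalent to losing about 25 to 50% of volume. A nucleus 7 µm across occupies about 180 µm³, whereas the same nucleus shrunk to 6 µm occupies about 113 µm³. A biologically interesting difference of perhaps 10 to 30% could thus be mimicked, cancelled or reversed. Frozen sections can also flatten on drying, so no fixed correction is dependable.

Absolute thresholding adds a related bias. Antigen retrieval and processing alter DAPI brightness, and moving the detected boundary by just 0.2 µm on a 3.5 µm radius changes volume by roughly 17%. Coding the images removes neither error. Section thickness is less troubling, since 26 µm accommodates plenty of complete lymphocyte nuclei.

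As planned, the likeliest result is larger nuclei in the frozen T-cell/histiocyte-rich cases, and that difference could not be attributed to disease. Both diagnoses should instead come from paraffin blocks with comparable fixation, retrieved and stained together, then imaged in index-matched mountant and segmented relative to local intensity. If the frozen cases must be used, their remaining fixed tissue can be embedded in paraffin, with split tonsil samples testing for residual effects of freezing. Case means become interpretable only once preparation is matched or represented in both diagnoses.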